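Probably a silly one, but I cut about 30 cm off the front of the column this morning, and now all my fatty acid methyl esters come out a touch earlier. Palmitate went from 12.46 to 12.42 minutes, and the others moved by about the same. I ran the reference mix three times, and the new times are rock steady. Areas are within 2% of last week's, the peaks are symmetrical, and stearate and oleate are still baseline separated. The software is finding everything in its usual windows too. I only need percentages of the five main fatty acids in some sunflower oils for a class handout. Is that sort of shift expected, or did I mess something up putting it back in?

Yes, that shift is expected, and nothing suggests you put the column back incorrectly. A shorter column gives the compounds less distance to travel, so they all arrive slightly earlier. If yours is 30 m long, you removed just 1%, and 0.04 minutes, or about two seconds, is a reasonable change for a temperature-programmed run.

A poor installation usually shows up as tailing peaks, lost area or wandering retention times. Your three reference runs show none of those, and stearate and oleate still separate, so you have already done the checks that matter.

Go ahead and run the sunflower oils with the existing windows. For the handout, divide each peak area by the sum of the five and multiply by 100, labeling the results as area percentages of the five main fatty acids.

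Note the trim in the logbook so the next person knows why the times moved.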